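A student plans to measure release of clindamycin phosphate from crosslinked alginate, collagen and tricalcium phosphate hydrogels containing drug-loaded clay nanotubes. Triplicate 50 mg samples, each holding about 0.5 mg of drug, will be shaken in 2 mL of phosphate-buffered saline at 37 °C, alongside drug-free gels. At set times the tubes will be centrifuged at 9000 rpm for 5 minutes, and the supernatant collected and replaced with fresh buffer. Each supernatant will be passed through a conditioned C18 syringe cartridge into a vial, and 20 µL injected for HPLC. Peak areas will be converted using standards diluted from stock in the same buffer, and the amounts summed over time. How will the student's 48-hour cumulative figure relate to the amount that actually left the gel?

Drug leaving the nanotubes first crosses the gel, where some may bind to clay or calcium phosphate. That portion has not been released, so its absence from the supernatant is no error. Centrifugation leaves dissolved drug in solution, and liquid remaining with the pellet is mostly recovered at later samplings. Some phosphate ester could hydrolyse to clindamycin and move to another HPLC peak, but this should be minor over 48 hours in buffer without added phosphatase.

The cartridge matters much more. An ordinary filter membrane would probably bind little, but C18 is an extraction sorbent. Although charged at pH 7.4, clindamycin phosphate has a substantial hydrophobic portion and normally needs organic solvent to elute from C18 in reasonable time. Here it arrives in entirely aqueous buffer, and conditioning prepares the sorbent to hold it. Saturation is unlikely to help, since a typical bed holds roughly milligrams and each sample contains at most 0.5 mg. With no elution step, the drug stays behind while the depleted liquid is injected. The standards bypass this loss, and drug-free gels cannot reveal it.

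The 48-hour figure will therefore probably fall far below the true release, possibly near zero, and could be mistaken for excellent sustained retention. The student should replace the cartridge with a low-binding 0.22 µm membrane filter, or elute it with methanol or acetonitrile and process the standards identically. Comparing low and high standards before and after the chosen treatment will establish recovery before any gels are used.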